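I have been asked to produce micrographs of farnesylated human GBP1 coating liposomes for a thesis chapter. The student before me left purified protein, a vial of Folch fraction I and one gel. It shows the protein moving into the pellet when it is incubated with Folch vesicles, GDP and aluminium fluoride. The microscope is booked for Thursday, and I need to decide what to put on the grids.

The natural first move is to repeat that reaction, since Folch is anionic and the protein pellets. But I should expect mostly bare vesicles with free polymers between them. Activated GBP1 can bury its farnesyl groups in its own assemblies, and on Folch that route wins. Those polymers sediment, so the gel does not establish binding.

Choosing the lipid matters most. Extra phosphatidylserine or PI(4,5)P2 will not rescue it, so here is my plan.

1. I will use brain polar lipid extract, with plain Folch and Folch containing 25% cholesterol alongside, all extruded to 100 nm. Cholesterol should restore binding, although the reason is unproven.

2. I will mix 10 µM protein with 0.5 mg/ml liposomes in magnesium-containing buffer, add 200 µM GDP, 300 µM AlCl3 and 10 mM NaF, and wait 10–15 minutes at room temperature. GTP would give only transient assembly.

3. I will measure FRET between Alexa Fluor 488 near the protein's C-terminus and 0.5% rhodamine-PE in the vesicles. That means exciting at 495 nm, subtracting directly excited acceptor emission, and comparing I590/(I590 + I520) before and after activation. A clear rise indicates binding.

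4. I will titrate protein to the FRET plateau for each mixture that binds, expecting roughly 10 µM on polar extract.

5. I will dilute tenfold, negatively stain, and inspect both vesicle edges and the gaps between them, with a liposome-free reaction for reference.

A coat is a fringe about 28 nm thick following the vesicle. Discs about 59 nm across with a dense hub, and short stacks striped about every 8 nm, are free polymers. Stain may shift these sizes. I will write "coat" only where images and FRET agree.

Evidence for this lipid preference is thin, and results are mixed between labs, so I need to test our own batches before Thursday.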